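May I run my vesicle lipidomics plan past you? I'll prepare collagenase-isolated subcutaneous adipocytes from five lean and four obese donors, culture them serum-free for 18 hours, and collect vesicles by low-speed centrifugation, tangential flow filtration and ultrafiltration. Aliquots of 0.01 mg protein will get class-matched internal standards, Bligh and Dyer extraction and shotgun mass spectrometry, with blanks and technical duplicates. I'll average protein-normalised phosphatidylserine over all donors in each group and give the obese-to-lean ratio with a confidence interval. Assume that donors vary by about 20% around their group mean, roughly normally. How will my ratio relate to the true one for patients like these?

With 20% variation between donors, the standard error is about 9% for your lean mean and 10% for your obese mean. Together they give about 13% on the ratio. Dividing by a noisy mean introduces an upward bias, but here it is under 1%.

One atypical lean donor could seem worrying in a group of five. However, a donor 40% above the true mean, which is two standard deviations, raises the lean average by only 8% and lowers the ratio by about 7%. To manufacture a 1.5-fold difference in either direction, one lean donor would need to be around three and a half times the usual value, or below zero. That is implausible under your assumed distribution. Ordinary high and low donors are already accounted for in the interval, so keep everyone unless there is a documented technical failure.

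The other consideration is the denominator, since filtration can retain soluble protein along with vesicles. If obese preparations carried 20% more total protein for the same vesicles, your ratio would fall by about 17% relative to one based on vesicle protein alone. Serum-free culture removes the largest outside source, identical processing should cancel shared effects, and nothing here indicates a group difference. Describe the result as phosphatidylserine per unit protein in the vesicle preparation, rather than per vesicle or per cell.

Your ratio should therefore be an essentially unbiased, moderately precise estimate of the true one for comparable patients. It will fall within roughly 13% of the truth about two times in three, and within a factor of about 1.3 about 95% of the time. Average the duplicates within each donor and calculate a t-based interval on the log scale, which will typically span your estimate divided and multiplied by about 1.4. An observed 1.5 would give roughly 1.1 to 2.1. You should readily detect a twofold difference, whereas a 20% difference will usually remain unresolved.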